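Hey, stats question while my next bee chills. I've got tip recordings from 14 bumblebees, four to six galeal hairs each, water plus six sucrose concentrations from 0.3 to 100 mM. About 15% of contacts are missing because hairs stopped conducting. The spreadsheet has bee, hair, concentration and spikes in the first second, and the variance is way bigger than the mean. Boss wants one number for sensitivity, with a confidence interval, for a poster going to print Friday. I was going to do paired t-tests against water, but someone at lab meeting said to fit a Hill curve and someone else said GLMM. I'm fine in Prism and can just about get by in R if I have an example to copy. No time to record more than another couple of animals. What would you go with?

I'd fit a Hill curve per bee in Prism and report the geometric mean EC50 with its 95% confidence interval. Fourteen bees should be plenty. Paired t-tests only give the lowest significant concentration, which depends on sample size and has no interval.

- Check water counts by hair position. In B. terrestris, A-type hairs 4 to 6 from the tip tend to fire more to water, and sugar can suppress that firing, distorting the foot of the curve even after blank subtraction. If yours show this, use hairs 1 to 3 in every bee and say so on the poster.
- Average the hairs within each bee at each concentration. Leave failed contacts blank, and drop hairs that missed most of the series.
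- Make an XY table with concentration as X, water as zero, and one column per bee.
- Fit "[Agonist] vs. response, Variable slope". Leave Bottom free, since some water firing may remain. If fits are unstable, share the Hill slope across bees.
- Take log10 of each EC50, get the mean and 95% CI from descriptive statistics, and back-transform all three numbers.

The interval comes from variation between bees, so the overdispersion doesn't invalidate it.

Plot the curves first, because they may still be climbing at 100 mM. If so, EC50 is poorly determined, and extra animals won't fix that. Instead, report the concentration giving a fixed rise, say 10 spikes above water. Choose a rise that clears the noise and that every bee reaches, interpolate each crossing on log concentration, and summarize the same way. With either set of 14 values in an R vector called x, this gives the estimate and interval:

`exp(mean(log(x))); exp(t.test(log(x))$conf.int)`

A negative binomial GLMM with hair nested within bee is better for testing which concentrations differ from water, and handles missing contacts more gracefully. It takes extra work to turn into one sensitivity number, so save it for the paper.

Before printing, rerun with complete hairs only to check that failing hairs aren't shifting the answer. Show individual bees in grey behind the mean curve, with the caption "Sucrose EC50 was X mM (95% CI Y to Z, n = 14 bees, spikes in the first second)."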